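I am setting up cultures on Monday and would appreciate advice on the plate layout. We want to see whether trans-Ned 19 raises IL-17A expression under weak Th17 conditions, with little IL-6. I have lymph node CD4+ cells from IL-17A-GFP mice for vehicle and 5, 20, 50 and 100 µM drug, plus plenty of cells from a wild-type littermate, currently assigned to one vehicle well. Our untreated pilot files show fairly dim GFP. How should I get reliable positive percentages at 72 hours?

Expand that one littermate well into a full row covering vehicle, 5, 20, 50 and 100 µM. Trans-Ned 19 fluoresces, and turning off the UV laser does not guarantee a clean GFP channel. With only a vehicle gate, drug-loaded negatives can be counted as IL-17A producers, increasingly so at higher doses. By calculation, moving a normal negative population up one standard deviation turns 0.5% false positives into about 6%.

Activate, dose, wash and acquire both rows identically. Keep UV off and look for drug signal in all remaining detectors. For each concentration, find the littermate cells' 99.5th percentile in GFP, and use it solely for the reporter wells in that column.

The warning rests on a single laboratory's experience, and your littermate row will show whether it holds for your machine. If those histograms do not move, a shared gate will do.

Include a division readout, since you should expect slower proliferation around 50 µM and little or none at 100 µM. Save supernatants for ELISA, and confirm any increase with a second antagonist such as BZ194.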